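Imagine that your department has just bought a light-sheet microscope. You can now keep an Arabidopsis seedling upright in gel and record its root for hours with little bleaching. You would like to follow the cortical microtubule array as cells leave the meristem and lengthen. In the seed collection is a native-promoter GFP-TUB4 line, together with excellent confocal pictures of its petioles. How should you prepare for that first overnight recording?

Start with the protein, because no microscope can resolve a label into filaments it has not joined. Ordinary GFP-TUB4 assembles well above ground, but in roots it stays in the cytosol. Your light sheet would record hours of haze. Another insertion will probably do likewise, and turning up expression with 35S makes seedlings grow and survive less well.

What matters most is one residue. Count from tubulin's first methionine to threonine 166 and make it alanine. The kinase NEK6 phosphorylates that site in vitro, so escaping phosphorylation may explain the much better incorporation, though this hasn't been proved in plants.

Put GFP in front of the complete mutant coding sequence and use about 1.5 kb of its own promoter. Inspect ten or so lines in the very cells you will film. Count filaments per unit length across each cell, and confirm them with a second label.

These plants are described as growing normally, but measure elongation, skewing and twisting against untransformed controls yourselves. If you want shrinkage rates, validate those with another marker too.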